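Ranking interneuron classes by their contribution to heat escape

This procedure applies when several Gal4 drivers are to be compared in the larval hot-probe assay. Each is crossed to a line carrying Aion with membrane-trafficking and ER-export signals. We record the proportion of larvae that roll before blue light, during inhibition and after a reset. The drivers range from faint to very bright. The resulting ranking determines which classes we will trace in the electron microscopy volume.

1. Start with Aion in 5×UAS pUAST-attB at attP2, without Syn21 as a precaution. Trafficking signals reduce the expression needed. Using 20×UAS to cover every driver can impair nociception before illumination, and an important class may then rank low because little response is left to remove. If both strengths are available, compare them at the same site.

2. Do not add Kv2.1 soma targeting by default. Its advantage in rat neurons is not a guide to larvae.

3. Qualify every cross before using blue light. Compare dark-reared, retinal-fed larvae with both parental controls and no-retinal siblings. Each driver gives a different dose of opsin, and the baseline problem is documented for only one circuit, with no established mechanism.

4. Withhold any abnormal cross from the ranking, even if it responds to light. Exclude light leaks, then lower expression. Dividing by a depressed baseline cannot restore a normal circuit.

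5. Illuminate at 460 nm and 0.08 mW/cm² for 30 seconds. Open channels accumulate, so bright light is unnecessary. If the baseline is normal but inhibition is poor, as may happen with a faint driver, try stronger expression and repeat step 3.

6. Test all crosses at the same delay. The open fraction decays roughly as exp(−t/τ), with τ about 15 minutes, so unequal delays can distort the order. Verify in a separate batch that suppression covers the scoring period.

7. In another batch, reset immediately with 595 nm at 7 mW/cm². Rolling should largely return, which shows that the effect is reversible.

8. For qualified crosses, calculate 1 − (proportion rolling during inhibition / proportion rolling before), with confidence intervals, and check illuminated controls for the effects of repeated probing. Rank on this value, remembering that inhibition is usually incomplete. A small effect alone does not show that a class is unimportant.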